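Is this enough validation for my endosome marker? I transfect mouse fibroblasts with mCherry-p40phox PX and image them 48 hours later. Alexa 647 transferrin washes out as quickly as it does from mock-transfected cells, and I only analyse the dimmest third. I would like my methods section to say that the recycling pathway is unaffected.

Neither check supports that sentence. PX ties up PI3P and can behave like a Vps34 inhibitor, scattering Rab11a and abolishing the pericentriolar recycling compartment. Washout stays normal, apparently because transferrin exits directly from early endosomes. Even weaker expressers can lose their central transferrin pool.

Look at the compartment itself. Give transferrin for 45 minutes, stain Rab11a, γ-tubulin and Rab5 on matched coverslips, and take confocal stacks, because roughly one normal cell in five hides its cluster under the nucleus. Untransfected neighbours, mCherry alone and non-binding PX R57Q should all keep the cluster.

After subtracting background, score the shares of Rab11a beside the nucleus, beneath it and in the periphery. The first zone is a 90-degree wedge towards the centrosome, half a nuclear diameter deep, and usually contains about half. Plot those shares, and transferrin's 3D Manders overlap with each Rab, against mCherry brightness.

If your dim cells differ from the controls, report only that release was unchanged, and show normal organisation using probe-free cells stained for EEA1.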